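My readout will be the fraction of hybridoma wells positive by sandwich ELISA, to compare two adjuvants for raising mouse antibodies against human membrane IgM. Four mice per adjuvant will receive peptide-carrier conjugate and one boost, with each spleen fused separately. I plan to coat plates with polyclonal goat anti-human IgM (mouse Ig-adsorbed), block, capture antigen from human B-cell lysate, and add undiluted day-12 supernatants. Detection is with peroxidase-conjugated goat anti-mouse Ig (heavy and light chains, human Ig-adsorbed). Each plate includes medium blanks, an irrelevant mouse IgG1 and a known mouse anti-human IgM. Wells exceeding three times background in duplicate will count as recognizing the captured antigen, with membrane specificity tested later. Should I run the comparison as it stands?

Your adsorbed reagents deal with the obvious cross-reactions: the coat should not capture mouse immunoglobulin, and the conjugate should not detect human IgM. For the coat, however, you test that expectation only with IgG1, whereas your supernatants will also contain mouse IgM, the very protein most like its intended target. Pooled mouse immunoglobulin is chiefly IgG, so adsorption might spare goat antibodies that recognize μ chains of both species. Any mouse IgM they retained would be detected through its light chains while all your controls behaved perfectly.

Whether adsorption actually falls short is a matter for experiment, since theory alone cannot settle it. It has been found to, with hybridomas scoring positive merely because they secrete IgM, although how often this affects other antisera is uncertain.

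Your comparison is particularly exposed. A short immunization can leave many IgM secretors, and adjuvants influence class switching, so the false positives could track the treatment. Testing selected clones for membrane specificity later would not correct those fractions.

I would replace the conjugate with a human-adsorbed one specific for mouse Fcγ, and state the result as each adjuvant's yield of IgG binders. Add a nonspecific mouse IgM, at about 10 µg/mL, to the plate controls. Once that gives no signal and a known IgG binder gives a clear one, go ahead with the eight fusions' screens.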